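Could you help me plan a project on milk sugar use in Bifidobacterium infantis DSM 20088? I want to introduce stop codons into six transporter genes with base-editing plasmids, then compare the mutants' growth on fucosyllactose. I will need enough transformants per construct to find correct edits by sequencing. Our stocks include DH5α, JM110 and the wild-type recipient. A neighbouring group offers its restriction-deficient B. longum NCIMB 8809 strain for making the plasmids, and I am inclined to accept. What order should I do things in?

Make the DNA for electroporation in JM110. Unmethylated base-editing plasmids transform DSM 20088 well, so you already have a workable route to your mutants. Close kinship is no reason to expect more from your neighbours' strain. Its plasmid does worse than unmethylated DNA even in another B. longum, DSM 20219. A similar loss here could leave you with too few colonies to find all six edits.

1. Build and sequence the constructs in DH5α.
2. Move each into JM110, purify it and check it on a gel.
3. Electroporate 0.5–1.5 µg into 100 µL of competent cells, with a no-DNA control alongside.
4. Recover anaerobically in 0.9 mL of broth for 2.5 hours at 37°C, then select.

A restriction-deficient derivative of DSM 20088 itself would be the preferred donor if you had one. The offered strain would first have to earn its place against both E. coli sources, in triplicate, with equal DNA amounts and one batch of your cells. You do not need that detour, so screen the colonies from the JM110 preps and take sequence-confirmed mutants into the growth assay.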